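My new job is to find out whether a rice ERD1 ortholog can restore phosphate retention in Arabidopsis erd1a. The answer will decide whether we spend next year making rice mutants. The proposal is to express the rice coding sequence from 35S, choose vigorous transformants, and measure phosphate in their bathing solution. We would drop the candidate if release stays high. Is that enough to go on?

That rule would reject Arabidopsis ERD1A itself. Strong 35S expression rescues growth yet gives two to three times wild-type phosphate release, at least matching the knockout, whereas its native promoter brings release back to normal. I don't know whether the rice protein does this too, so high release from a 35S line would settle nothing.

I will put the rice sequence behind the Arabidopsis ERD1A promoter and compare efflux with wild type, erd1a and a native-promoter ERD1A rescue. The candidate stays on our list until I have those measurements.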